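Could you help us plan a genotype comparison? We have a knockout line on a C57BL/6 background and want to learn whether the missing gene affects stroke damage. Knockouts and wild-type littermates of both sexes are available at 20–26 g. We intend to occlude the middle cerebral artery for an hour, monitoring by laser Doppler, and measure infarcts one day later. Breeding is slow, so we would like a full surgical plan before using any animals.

Above all, preserve common carotid flow. Standard protocols interrupt it, yet about half of mice on this background have a posterior cerebral artery with no basilar feed. They risk additional hippocampal and thalamic infarction, giving around double the lesion. A chance excess of such animals in one group could pass for a gene effect.

With the mouse anesthetized, proceed as follows.

1. Draw the hyoid gently rostrally with a suture around its tip, where the stylohyoid attaches.
2. Tie and cut the occipital artery, then move the posterior belly of the digastric laterally. This reveals the pterygopalatine artery and helps you avoid the nerves.
3. Divide the external carotid between two distal ligatures.
4. Close the pterygopalatine artery with a releasable knot. Otherwise, its collateral supply leaves ischemia shallow and inconsistent.
5. Holding back bleeding with suture tension on the external carotid stump, introduce a filament 0.23 mm in diameter with a 1.5 mm coating. Longer coatings can plug the posterior artery's origin despite an open carotid.
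6. Stop at the abrupt Doppler drop and fix the filament at the stump. Keep ties and clips off the common and internal carotids.
7. After 60 minutes, remove the filament, seal the stump, and undo the pterygopalatine knot.

Entering through the common carotid would save 10–15 minutes, but would sacrifice the flow you need.

If the signal fails to fall by more than 80%, reassess the filament's position and the knot. Your probe will miss posterior ischemia, so examine the hippocampus and thalamus in every brain. Damage there means you should revisit coating length and carotid patency.

Report edema-corrected infarct percentage as 100 × (C − S) / C, where C is contralateral hemisphere volume and S is surviving ipsilateral volume.

This advice rests on sparse evidence in young males at 24 hours, and reports from elsewhere are mixed. Validate it in both sexes and genotypes, then size your groups from that pilot.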